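When does "it made no difference" tell you little?

Consider an extract that amplifies a hormone's signal to pigment cells. In skin, neighbouring cells provide the hormone, but pigment cells cultured alone lack it, so the extract appears inactive. Add a dose of hormone too small to act by itself, and the extract switches pigmentation genes on.

Or consider colon cell sheets, which look healthy on an ordinary membrane while exposed to air. Without oxygen above them, and with bacteria added, they disintegrate, whereas sheets on a collagen film over large pores survive, for reasons still unproven. Both simple tests leave out the circumstance in which the treatment counts.

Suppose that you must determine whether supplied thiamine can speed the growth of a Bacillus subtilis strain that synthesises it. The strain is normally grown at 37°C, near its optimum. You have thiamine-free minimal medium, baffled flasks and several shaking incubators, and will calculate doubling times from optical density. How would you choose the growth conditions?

Match the parts before deciding.

| Case | Factor | Easy test | Revealing condition |
|---|---|---|---|
| Pigment cells | Extract | Cells alone | Weak hormone signal |
| Colon sheets | Collagen support | Air | No oxygen, plus bacteria |
| Bacillus | Thiamine | 37°C | Possibly another temperature |

Using 37°C alone risks overlooking a benefit. Unlike the first two rows, however, the third has no known revealing condition. Temperature is a candidate because Staphylococcus aureus, which makes biotin, can grow faster with added biotin at 30°C while gaining nothing at 37°C. Laboratories differ on this, and it may not extend to thiamine, so test it.

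Wash and heavily dilute the inoculum, then pilot cultures with and without thiamine at 25, 30, 37 and 45°C. Follow each through exponential growth, repeat any difference independently, and state the temperature and medium with each conclusion.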